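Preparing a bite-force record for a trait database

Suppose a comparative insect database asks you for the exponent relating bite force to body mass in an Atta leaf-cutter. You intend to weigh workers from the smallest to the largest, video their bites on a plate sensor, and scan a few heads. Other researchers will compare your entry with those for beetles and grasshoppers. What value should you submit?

Calculate the exponent under several corrections for opening angle before choosing a value. There is a leaf-cutter species in which large workers, on average, grip the plates at narrower angles than small ones, and force varies with angle. A raw regression therefore mixes size with posture. Correction can add about 0.05 to the exponent, but the amount depends on the model.

After standardising for misalignment, sensor leverage and bite position, use the scanned anatomy to convert angle into fibre length L. Model stress as σmax·exp[−β(1−L/Lopt)²], where Lopt is the optimal length. For Atta, take σmax = 1.16 MPa and β = 5.34, both borrowed from one species' largest workers.

First fit a single optimum angle. Next fit one per size class, using at least eight ants within about 25% of each scanned specimen's mass; this is workable, though not established as better. Finally, keep one optimum but let σmax or β vary with size. Each time, divide forces by the exponential term and regress log force on log mass.

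Submit the simplest best-predicting model's exponent if the estimates coincide, or if one model clearly wins on held-out bites and peaks within your measured angles. Failing that, enter the range.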